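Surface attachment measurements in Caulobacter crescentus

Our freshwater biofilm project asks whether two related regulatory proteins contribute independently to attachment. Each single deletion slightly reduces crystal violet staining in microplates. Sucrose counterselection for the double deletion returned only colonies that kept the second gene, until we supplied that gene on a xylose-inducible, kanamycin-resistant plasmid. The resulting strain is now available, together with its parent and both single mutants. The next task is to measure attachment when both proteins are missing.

Try to remove the plasmid before setting up attachment plates. Counterselection can miss a viable mutant through recombination bias or a small growth disadvantage, so the finished strain may live without the supplied gene. Simply omitting xylose can leave enough protein to mask a defect, while kanamycin and plasmid burden can push staining in either direction.

1. **Freeze the current strain.** You will need it to establish when any mutations arose.
2. **Passage three independent cultures in PYE without kanamycin or xylose.** Dilute 1:1,000 daily for several days, giving about ten generations per passage for plasmid loss. Include wild type carrying the plasmid to show how readily it is lost.
3. **Plate at every passage, then replica plate with and without kanamycin.** Save the earliest sensitive colonies, which have had the least time to accumulate changes.
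4. **Check both deletions and plasmid loss by PCR.** Include primers within the supplied gene, since drug sensitivity alone cannot exclude a surviving copy.
5. **Sequence the parent, intermediate, and cured genomes.** All cured clones inherit mutations acquired during construction, so matching behavior cannot rule out a suppressor.
6. **Test each unexpected mutation.** Restore the intact gene in the cured strain, verify expression, and measure growth. Poorer growth suggests suppression, while unchanged growth argues against a loss-of-function suppressor. Also disrupt that gene alone in the parent to see whether it alters attachment. Record the complete genotype.
7. **Measure attachment and growth without either additive.** Run plasmid-free wild type and single mutants alongside. Growth matters because fewer cells can also mean less stain.

Use xylose withdrawal if the mutant keeps a plasmid that the control readily sheds, or if cured cells are very sick or need suppressors. Then quantify the remaining protein and label the samples as depleted.

Support for this procedure is narrow and includes no direct comparison with depletion, so establish viability afresh for every gene pair.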